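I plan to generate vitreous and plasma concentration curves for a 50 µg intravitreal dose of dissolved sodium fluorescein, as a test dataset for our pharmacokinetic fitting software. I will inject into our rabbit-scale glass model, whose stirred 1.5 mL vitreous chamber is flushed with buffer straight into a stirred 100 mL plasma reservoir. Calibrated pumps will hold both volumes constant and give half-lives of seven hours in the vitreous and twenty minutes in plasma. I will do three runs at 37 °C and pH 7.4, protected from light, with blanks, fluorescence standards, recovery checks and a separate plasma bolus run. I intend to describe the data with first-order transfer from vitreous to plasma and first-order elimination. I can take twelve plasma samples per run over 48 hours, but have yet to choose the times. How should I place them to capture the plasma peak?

The two half-lives fix where the peak should fall. Transfer is 0.693 divided by seven hours, or 0.099 per hour, and elimination is 2.08 per hour. Peak time is the natural log of their ratio divided by their difference, so ln(21)/1.98, or about 92 minutes. With 50 µg and a 100 mL reservoir, I expect about 20 ng/mL. The top will be broad, staying within roughly five percent of the maximum from one to two and a half hours.

Could anything move it much? In an animal I would worry about diffusion through the gel, retinal transport, protein binding and glucuronidation. Here the dye is already dissolved, both chambers are stirred, and there is only glass and buffer. The vitreous flow is slow, about 2.5 µL per minute, so a long connecting line would add a lag, but the chamber empties straight into the reservoir. With constant volumes and flows, first-order behaviour follows from the apparatus itself. Fixed pH and temperature and protection from light take care of the main sources of fluorescence drift, and the recovery checks will show losses.

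The fast elimination rate governs how quickly plasma rises, while the slow transfer rate governs the tail. I therefore need several points within the first hour, and should expect a terminal half-life of seven hours. Plasma data alone could let the software swap the two constants if volume were free, but the vitreous curve and separate bolus settle which is which.

By 24 hours I expect about 2.3 ng/mL, and by 48 hours about 0.2 ng/mL, which sets the low end of my standards. The tail is a single exponential, so widely spaced points will do there.

I am confident the ordinary model is right for this rig. I will sample at 10, 20, 40, 60 and 90 minutes, then at 2, 3, 6, 12, 24, 36 and 48 hours, in all three runs.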